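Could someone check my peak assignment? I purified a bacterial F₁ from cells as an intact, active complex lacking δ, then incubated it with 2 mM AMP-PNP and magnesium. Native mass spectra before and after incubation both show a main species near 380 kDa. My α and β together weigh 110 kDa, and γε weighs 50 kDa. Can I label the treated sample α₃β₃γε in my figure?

Yes, because 3 × 110 + 50 = 380 kDa. AMP-PNP can cause trouble when you build F₁ from separate subunits, where the largest product may lack the third αβ pair. Even that is not seen consistently across labs, so check it against an ATP control if you ever reconstitute. Your rings were completed inside cells before they met the analogue, so the concern does not apply. Your untreated spectrum already provides the relevant comparison. Use the label, allowing a little extra mass for bound nucleotide, and carry on with AMP-PNP.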